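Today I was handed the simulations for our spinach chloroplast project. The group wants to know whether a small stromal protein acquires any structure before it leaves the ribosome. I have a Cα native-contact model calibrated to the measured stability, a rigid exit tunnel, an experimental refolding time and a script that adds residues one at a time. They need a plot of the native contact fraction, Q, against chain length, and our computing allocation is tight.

I could grow the chain quickly and call the result a lower bound, but that is unsafe. Earlier residues must diffuse down the tunnel to make room for new ones. If I outrun them, they can apparently bunch up and raise Q, even if proper folding only follows release.

My starting interval will be the real time per residue × (simulated refolding time / experimental refolding time). I will also time the escape of released chains, treating an interval far below that as a rough warning.

The deciding test is a second set with an interval ten times longer. I will run 30 to 50 independent trajectories per setting and compare mean Q, with uncertainties, at every length. If the faster set sits higher, I slow down and compare again. I keep the shortest interval that matches its slower partner.

Crowding is an inference from one model protein, so I would test any excess by counting tunnel residues at equal length and pausing growth. If Q stays low, I will induce partial folding with stronger contacts, then restore the calibrated energy. Quick melting would indicate instability rather than lack of time.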